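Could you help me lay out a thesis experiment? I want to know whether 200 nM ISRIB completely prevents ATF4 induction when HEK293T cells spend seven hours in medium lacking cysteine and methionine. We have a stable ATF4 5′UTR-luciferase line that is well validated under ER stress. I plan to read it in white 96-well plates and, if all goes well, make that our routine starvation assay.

Build the experiment around a Western blot for endogenous ATF4. In HEK293T cells deprived of these amino acids, 200 nM ISRIB eliminates reporter induction while only partly reducing the protein. It blocks both under ER stress, so your validation gives no warning, and the plate alone could lead you to claim a complete block with induced ATF4 still present.

This is established for one reporter design, with luciferase at seven hours and protein at five. Nobody knows the cause. The weak starvation signal might conceal a residual response, or inhibition might really differ between times or between reporter and ordinary cells. Either way, blot the cells your thesis will describe at your seven-hour endpoint. A blot detects the remaining protein, though it hasn't been shown to outperform luciferase in matched samples.

Since you want a routine plate assay, qualify it this way.

1. Set up fed, starved and tunicamycin-treated (2 µg/ml) reporter cells, each with and without 200 nM ISRIB, in triplicate. Use wells large enough to supply both assays.
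2. At seven hours, quantify luciferase and ATF4 protein together.
3. Confirm that ISRIB blocks both tunicamycin responses. If so, your compound is active, even if a band survives in starved cells.
4. Confirm that starvation alone raises both signals far enough above the fed values for you to tell partial inhibition from complete inhibition.
5. Compare how much of the starvation-induced rise ISRIB removes in each readout.

If the controls pass and inhibition is similar, you can use the plates for that line, that dose and that time only. If a control fails or the readouts disagree, keep blotting. For the thesis, write "complete" only if ISRIB holds the ATF4 band at the fed level.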